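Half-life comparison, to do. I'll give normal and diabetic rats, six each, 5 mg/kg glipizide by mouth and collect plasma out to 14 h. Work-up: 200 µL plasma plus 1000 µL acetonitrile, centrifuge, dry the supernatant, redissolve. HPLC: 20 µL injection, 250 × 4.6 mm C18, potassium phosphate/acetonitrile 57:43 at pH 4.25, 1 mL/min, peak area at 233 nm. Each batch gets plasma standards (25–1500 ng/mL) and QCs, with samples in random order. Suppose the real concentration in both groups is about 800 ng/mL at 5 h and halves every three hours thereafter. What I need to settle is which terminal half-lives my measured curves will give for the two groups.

Let's draw the true curve first: 800 ng/mL at 5 h, 400 at 8 h, 200 at 11 h and 100 at 14 h. Everything lies within our standards, and the last point is four times the lowest one. Now imagine that we got the wrong half-life even though every QC passed. What could differ between real samples and spiked plasma?

One candidate is recovery, because diabetic plasma can carry more lipid and glycated albumin than the calibration plasma. But five volumes of acetonitrile should release bound glipizide from either. More importantly, a constant fractional loss only shifts the log curve downwards. If we recover 80%, we read 640 falling to 80, which is still three halvings in nine hours. To lengthen the half-life by even 10%, recovery would need to rise about 20% between early and late samples, and we have no reason to expect that.

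The better candidate is something hiding under the peak, since 233 nm is not selective and spiked QCs contain no glipizide metabolites. The main metabolites are hydroxylated and more polar, though, so they should elute ahead of the parent on this C18 column. What about an endogenous peak peculiar to diabetic rats? A constant background equivalent to 10 ng/mL gives us 810 falling to 110, or about 3.1 h. Even 25 ng/mL gives only about 3.3 h. To reach 4 h we would need roughly 85 ng/mL, which would be obvious in a predose diabetic sample. Glucose and ketone bodies won't supply it, as they absorb weakly and elute near the front.

Neither route is likely to bend the slope appreciably. Fitting log concentration against time from 5 to 14 h, we should get a terminal half-life of about 3 h in both normal and diabetic rats, with a rate constant near 0.23 per hour.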